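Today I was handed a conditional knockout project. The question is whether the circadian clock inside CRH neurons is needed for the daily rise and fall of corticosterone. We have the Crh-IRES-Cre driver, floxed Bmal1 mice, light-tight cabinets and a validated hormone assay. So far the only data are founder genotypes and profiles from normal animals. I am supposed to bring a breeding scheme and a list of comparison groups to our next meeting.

What would make a negative result believable? I would have to know that the protein was gone. My habit of using one Cre copy fails that test here, because Crh(Cre/+); Bmal1(fl/fl) mice keep BMAL1 in their paraventricular CRH neurons and keep their hormone rhythm too.

So my target is Crh(Cre/Cre); Bmal1(fl/fl). I will make double heterozygotes, cross them to the floxed stock, and intercross the Cre carriers that have two floxed alleles. About one pup in four will qualify, identified by the presence of the knock-in Crh allele and the absence of the wild-type one.

Someone will object that homozygous knock-ins can misbehave. I will answer that with Crh(Cre/Cre); Bmal1(+/+) mice, checking their rhythms, locomotion and CRH neuron counts. Abnormal controls or a disabled Crh gene would send me to another strategy.

Not every lab finds the same dosage requirement, so my first milestone is CRH and BMAL1 double staining at each copy number. Once I see selective loss, I will expand the colony and compare individual amplitudes and peak times in constant darkness.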